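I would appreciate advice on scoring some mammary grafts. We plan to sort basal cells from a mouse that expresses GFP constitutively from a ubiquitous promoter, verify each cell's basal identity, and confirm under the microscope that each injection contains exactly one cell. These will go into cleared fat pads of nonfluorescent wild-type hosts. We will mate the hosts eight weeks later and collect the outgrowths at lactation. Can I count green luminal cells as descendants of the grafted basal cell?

Yes, you can. Green luminal cells at lactation become ambiguous when the label depends on an inducible recombinase. K14-rtTA/TetO-Cre, for example, generates small luminal clones by that stage without any doxycycline, so those traces need matched, never-induced mothers. Your experiment has no recombination step. The donor cell is already green and the host has no GFP gene to switch on, so green epithelium descends from the cell you injected.

Image each fat pad whole to locate the outgrowth, then section it and stain for K8 together with K14 or smooth muscle actin. Use an ungrafted host gland to set the autofluorescence threshold. Confirm in confocal sections that GFP and the luminal marker belong to the same cells. Record the fraction of injections that produce outgrowths and the fraction of outgrowths that contain both lineages.

Describe the result as the potential of a basal cell after transplantation, which is what this assay measures. Go ahead with the grafts, and score the green luminal cells as that cell's progeny.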